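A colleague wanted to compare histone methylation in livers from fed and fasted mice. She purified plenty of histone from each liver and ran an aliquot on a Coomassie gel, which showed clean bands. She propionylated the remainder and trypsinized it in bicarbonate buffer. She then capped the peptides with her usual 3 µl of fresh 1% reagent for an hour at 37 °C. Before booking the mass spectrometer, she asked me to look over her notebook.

Her preparation is sound. The thing to establish when reviewing phenyl isocyanate capping is whether the peptides were recovered from a gel. In that case, an hour with 1% stock leaves enough uncapped material to weaken the labeled peaks, and I would ask for 5% stock and 90 minutes.

Her gel, though, received only an aliquot for checking purity. Everything going to the instrument was digested in solution, which is exactly what her recipe was designed for. There is no evidence that clean digests of this kind need more reagent or time, and she has no reason to repeat the work.

She should finish as usual by adding 8 µl of 1% trifluoroacetic acid, diluting the acetonitrile and desalting. As with any batch, her first search should treat the N-terminal addition of 119.0371 Da as variable, so that an accidental failure would be visible. A look at the capped and uncapped peaks of a few plentiful peptides will cover that. I told her to book the instrument.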